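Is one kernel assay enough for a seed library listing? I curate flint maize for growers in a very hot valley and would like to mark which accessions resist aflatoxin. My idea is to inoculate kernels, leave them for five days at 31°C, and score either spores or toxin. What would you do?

Test at 35°C as well as 31°C, and score toxin. The extra heat can leave otherwise resistant kernels as contaminated as a susceptible landrace, with spores still scarce. Whether this extends beyond one accession and one isolate is unsettled, so check yours.

Use unbroken, living kernels at 25% moisture, including a susceptible check, with about 350,000 spores per gram of a local toxigenic isolate. Give each entry three 10 g flasks per temperature for your five days. List an accession as promising for your valley only if its toxin stays low at 35°C while the check's stays high.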